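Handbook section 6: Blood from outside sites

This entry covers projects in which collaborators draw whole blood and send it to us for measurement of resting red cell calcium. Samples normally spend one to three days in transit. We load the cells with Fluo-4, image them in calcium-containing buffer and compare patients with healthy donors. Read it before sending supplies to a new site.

The first two steps matter most.

1. **Draw into citrate-phosphate-dextrose-adenine (CPDA), to the stated volume.** It feeds the cells and limits membrane shedding, while its calcium binding has little effect on fresh readings. Plain citrate supplies neither glucose nor adenine.

2. **Refrigerate at once and ship quickly at 4°C, with a spacer against freezing.** Room-temperature heparin looks more physiological, but the cells lose ATP, grow permeable to calcium and give inflated values. Room-temperature EDTA also fails. Arriving fueled and intact apparently counts for more than pumping on the way. Cold or CPDA alone maintains the signal for around 72 hours, so using both gives a backup.

3. **Put identically treated healthy blood in each parcel.** It helps reveal what that journey did.

4. **Wash and load in buffer with glucose and calcium.** Reintroduced calcium may briefly overload the cells, so record a time course and adopt one equilibration time on its plateau.

5. **Record hemolysis.** The percentage equals 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. Lysis can remove the abnormal cells before you see them.

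6. **Validate before recruiting.** This procedure rests on limited microscopy of healthy blood, and experience elsewhere is mixed. Assay patient and control blood at 0, 24, 48 and 72 hours, shaking it intermittently, and divide by each donor's starting value. Permit only delays with drift well below the expected effect. Flow cytometry and cold-sensitive conditions such as cryohydrocytosis need separate checks. If samples are unstable, work on site or invite the patient here.

7. **Collect separately for other tests.** CPDA adds acid and sodium, lowers hematocrit and rules out native plasma ionized calcium. Use chilled EDTA for indices and smears, and room temperature for sodium and potassium gradients. Assay reduced glutathione fresh, because roughly a third disappears in a day despite chilling.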